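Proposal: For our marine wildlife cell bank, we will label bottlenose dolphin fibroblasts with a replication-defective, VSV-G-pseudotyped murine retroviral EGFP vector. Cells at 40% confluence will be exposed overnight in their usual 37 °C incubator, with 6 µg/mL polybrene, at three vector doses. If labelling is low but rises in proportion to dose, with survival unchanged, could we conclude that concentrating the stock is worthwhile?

Review: Infecting an unusual species under its ordinary culture conditions raises the question of whether those conditions also suit the vector. Machinery from a warm host can falter in a cool one, making an adequate dose look inadequate. Sea turtle fibroblasts, for example, transduce poorly at their customary 26 °C, probably because the vector's enzymes are too cold. They need a separately chosen infection temperature, 37 °C for 12–20 hours, before anyone blames the stock.

That problem requires a gap between the culture temperature and the vector's preferred one. Your cells are mammalian and already at 37 °C, so there is none. A proportional response without toxicity would support your conclusion. Concentrate the stock under biosafety level 2, titrate it again, and go on infecting at the growth temperature as written.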